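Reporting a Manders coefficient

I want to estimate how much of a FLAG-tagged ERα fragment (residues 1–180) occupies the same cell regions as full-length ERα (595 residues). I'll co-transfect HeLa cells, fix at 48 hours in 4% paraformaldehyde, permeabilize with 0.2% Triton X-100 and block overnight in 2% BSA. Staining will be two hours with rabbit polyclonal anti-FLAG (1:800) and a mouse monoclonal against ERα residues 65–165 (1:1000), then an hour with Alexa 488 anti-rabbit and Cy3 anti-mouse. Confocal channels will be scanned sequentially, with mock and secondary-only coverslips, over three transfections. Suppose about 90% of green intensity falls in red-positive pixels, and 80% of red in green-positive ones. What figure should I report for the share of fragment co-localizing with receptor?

Follow the fragment through to the image. Your cells make residues 1–180 with a FLAG tag, and fixation and permeabilization should retain most of it and expose it to both antibodies. Rabbit anti-FLAG labels it green. But it also contains all of residues 65–165, so the mouse monoclonal labels it red, just as it labels full-length receptor.

Your red channel therefore shows receptor plus fragment, and Manders counts the fragment overlapping with itself. This could account for the entire 90%, since even a cell with no full-length receptor would be double-positive. Sequential scanning limits optical bleed-through, but both fluorophores really are there. Mock and secondary-only coverslips contain no antibody-labelled fragment to reveal the problem.

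You shouldn't report either figure as fragment–receptor co-localization. The 90% is the right direction of coefficient, but neither it nor the 80% can be corrected from these images. Repeat with a mouse antibody against the ERα C-terminus, or a separate tag on the full-length receptor. Include fragment-only cells, which should be red with your current antibody and at background with the replacement. Then report the fraction of green intensity in red-positive pixels in co-expressing cells, remembering that sharing the nucleus alone can give high overlap.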